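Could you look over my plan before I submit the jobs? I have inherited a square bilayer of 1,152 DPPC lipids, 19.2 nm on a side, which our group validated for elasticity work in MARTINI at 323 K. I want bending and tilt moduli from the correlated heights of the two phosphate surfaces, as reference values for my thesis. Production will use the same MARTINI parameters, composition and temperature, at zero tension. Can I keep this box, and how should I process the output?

Most people would simply reuse the validated box, and here that is the right choice. Reuse fails when a new force field or composition lowers qd, the wavevector above which the leaflets stop undulating together. Moving DPPC to CHARMM36, for example, takes it from about 1.1 to 0.82 nm⁻¹ and nearly doubles the lipids needed. Your production model is the one in which the box was validated, so go ahead.

1. Equilibrate with semi-isotropic pressure coupling at zero tension. Discard the period during which the area drifts, and measure the mean side length L afterward.

2. List the wavevectors q = (2π/L)√(i² + j²) for integer i and j, and keep nonzero values below 0.9qd, initially 0.99 nm⁻¹. You have about 0.33, 0.46, 0.65, 0.73 and 0.93 nm⁻¹, with a sixth at the edge. That exceeds the four magnitudes needed for three parameters.

3. Run production long enough for the longest wave to relax many times. Its amplitude autocorrelation will show you the timescale.

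4. In every frame, build a height surface from each leaflet's phosphate beads. Fourier transform both, dividing by the number of grid points, and average over frames to get C(q) = Re⟨h₊(q)h₋(q)*⟩.

5. Fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], letting the bending modulus κ, the tilt modulus κθ and qd all vary. Reset the cutoff from the fitted qd and repeat until the selected points stop changing.

6. Judge uncertainty by comparing different directions with the same magnitude of q and by dropping the highest point. Some trade-off between κθ and qd is normal for pure DPPC.

Label the results in your thesis as MARTINI values. Expect κ of roughly 30 kT and κθ of roughly 120 mN/m. The latter is about twice the CHARMM36 value, which reflects the model and gives you no reason to enlarge the box.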